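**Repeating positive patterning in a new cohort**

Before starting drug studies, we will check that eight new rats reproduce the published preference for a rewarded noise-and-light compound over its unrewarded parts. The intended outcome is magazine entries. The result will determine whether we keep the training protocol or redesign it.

1. Register percent time and latency alongside entries, and report all three. A small group can show patterning in time but not entries, or vice versa.
2. Keep any per-rat first principal component of the standardized measures supplementary. It finds overlooked learners, but its false-positive rate still needs validating.
3. Require a separate learning assay before attributing cohort differences to impairment or response style, because these scores leave that open.
4. If only time or latency shows patterning, record that entries did not replicate, and postpone redesign until that assay is done.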